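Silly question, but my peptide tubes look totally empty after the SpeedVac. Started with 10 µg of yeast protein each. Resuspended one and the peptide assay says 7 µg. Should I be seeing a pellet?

No, empty-looking tubes are normal. Ten micrograms of clean peptide dries to a film that's usually invisible, and an obvious pellet more often means salt. Getting 7 µg back is a good recovery.

Resuspend the others when needed, rinsing the lower walls, then vortex and spin down. For LC-MS, 14 µL of 0.1% formic acid with 2% acetonitrile gives about 0.5 µg/µL. Until then, keep them dry at -20°C or below.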